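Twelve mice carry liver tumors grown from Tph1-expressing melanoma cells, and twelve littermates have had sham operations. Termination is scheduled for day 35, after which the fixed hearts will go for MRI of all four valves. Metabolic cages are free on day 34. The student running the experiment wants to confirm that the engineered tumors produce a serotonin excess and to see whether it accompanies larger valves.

Start from what a urine tube contains. A compound's concentration equals P × f ÷ V, where P is daily serotonin production, f is the fraction excreted as that compound, and V is daily urine volume.

Creatinine concentration is roughly a constant divided by V, so the ratio cancels V. Taking logarithms, the tumor-minus-sham difference becomes Δln P + Δln f.

A marker therefore fails if its fraction falls as production rises. This may happen to the clinical marker, 5-HIAA, perhaps through glucuronidation of serotonin. Whatever the mechanism, 5-HIAA can stay nearly flat in mice with enlarged right valves, while urinary serotonin rises severalfold. Make serotonin the primary analyte.

Collect individual 24-hour urine from day 34 and freeze it. Thaw, spin at 2,000 × g for ten minutes at 4°C, acidify to pH 2–3, and measure unconjugated serotonin by electrochemical HPLC. Assay creatinine, then compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] between groups and against right valve volumes.

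Findings elsewhere are inconsistent, so run 5-HIAA alongside to check which separates your animals.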